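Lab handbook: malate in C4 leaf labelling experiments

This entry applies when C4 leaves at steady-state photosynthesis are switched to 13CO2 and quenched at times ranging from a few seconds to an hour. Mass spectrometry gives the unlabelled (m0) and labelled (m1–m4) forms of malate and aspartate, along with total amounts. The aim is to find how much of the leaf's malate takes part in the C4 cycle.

The usual estimate is 100 minus the percentage of malate m0 at 30–60 min. By then, however, slowly labelled malate outside photosynthesis has probably taken up 13C too. Even a flat, reproducible plateau is therefore an upper bound, and it can be double the active pool or more.

1. Quench replicates at 0, 5, 10 and 20 s, and at 15 s if possible, because slower pools contribute little this early. Keep later samples for checks.
2. Confirm that aspartate m0 falls in one phase, typically below 10–20% within two minutes. Aspartate serves as the clock because it comes from the same oxaloacetate and is nearly all active.
3. Plot malate m0 (%, y) against aspartate m0 (%, x), with one point per sample, so that each leaf has its own clock.
4. Fit y = a + bx to 0–20 s only. Inspect the residuals, since the linear window may shift with conditions.
5. Report **active percentage = 100 − a**, with its confidence interval. The intercept represents malate left unlabelled when aspartate is fully labelled.
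6. For total malate T, calculate the active amount as T × (100 − a)/100. To remove inactive malate, subtract T × a/100 from the m0 amount, keep m1–m4 unchanged, and recalculate percentages.
7. Check that corrected m0 nears zero by about two minutes and m1 peaks around 75–90%. Later negative m0 is expected as slower pools label. Early agreement with aspartate is built in and proves nothing.
8. Sum the 0–5 s slopes of absolute malate and aspartate m1 amounts. The sum should reach or exceed net CO2 assimilation, which checks only the labelling.
9. Compare the regression and plateau for every species and condition. Results vary between labs, and your gap may be small.

The estimate lacks independent confirmation. It runs low if active malate turns over more slowly than aspartate, and high if much aspartate is inactive.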